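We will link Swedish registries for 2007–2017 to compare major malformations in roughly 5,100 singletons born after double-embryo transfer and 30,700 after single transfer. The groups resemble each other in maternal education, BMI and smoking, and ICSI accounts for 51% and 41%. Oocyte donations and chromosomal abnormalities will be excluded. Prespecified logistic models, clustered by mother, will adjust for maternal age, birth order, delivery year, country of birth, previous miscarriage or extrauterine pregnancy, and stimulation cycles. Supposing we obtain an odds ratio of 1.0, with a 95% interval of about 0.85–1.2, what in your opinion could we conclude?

Let's start with the counts. At a rough malformation rate of 4%, we expect about 200 cases after double transfer and 1,200 after single transfer. The smaller group limits precision, giving a standard error near 0.08 on the log odds ratio, which fits our interval.

Could the omitted covariates mask an effect? If ICSI raises risk by roughly 20%, we compare 1 + 0.51 × 0.2 with 1 + 0.41 × 0.2, a ratio of 1.02. Even a 50% increase gives only 1.04. Beside an interval reaching 15–20% either way, that is small, and it would slightly overstate harm from double transfer. Education, BMI and smoking are similarly distributed and modestly related to malformations, so they should contribute little.

We also count only births, so terminations could hide defects. Concealing an odds ratio of 1.3 would require roughly 60 extra affected pregnancies lost selectively after double transfer, which is unlikely under the same prenatal screening.

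We could conclude that singletons born after double transfer show no evidence of more major malformations overall. The interval corresponds to roughly 6 fewer to 8 more cases per 1,000 births, so a substantial increase is unlikely. This does not settle rare individual defects or the risks of twin pregnancies.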